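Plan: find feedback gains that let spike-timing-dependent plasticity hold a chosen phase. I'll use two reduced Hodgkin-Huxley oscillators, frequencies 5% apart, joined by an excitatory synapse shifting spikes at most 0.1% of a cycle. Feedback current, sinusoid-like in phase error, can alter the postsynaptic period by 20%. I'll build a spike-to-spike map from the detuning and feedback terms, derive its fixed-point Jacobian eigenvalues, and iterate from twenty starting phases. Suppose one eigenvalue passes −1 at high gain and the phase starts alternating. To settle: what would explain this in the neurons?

If the map gave you the wrong stability limit despite agreement from all twenty starting phases, the cause would have to be something built into the map, since the iterations and eigenvalues share its assumptions. The obvious omission is the synapse's direct effect on spike timing. That shift is at most 0.001 cycle, fifty times smaller than the detuning and two hundred times smaller than the feedback range. Stability depends on slope, but a smooth response of that size contributes only roughly 0.006, against the total corrective slope of about 2 needed for alternation. Even a response ten times steeper would move the boundary by only a few percent, so leaving it out is reasonable.

The other place I'd look is the conversion from feedback current to spike shift. In the simplest map, a pure sinusoid with an amplitude of 0.2 cycle has a maximum slope of about 1.26, which is too small to cause a flip. Your crossing therefore implies that high gain makes the effective curve steeper near the target, or pushes it beyond that range. Steepening is quite plausible with sinusoid-like feedback acting through a nonlinear neuron, and you can read the slope and range directly from your map.

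The likeliest explanation is overcorrection by feedback that takes effect one spike at a time. When the postsynaptic neuron fires late, the current shortens its next interval so much that it fires early, and the following correction makes it late again. Each error is approximately the previous one multiplied by one minus the effective gain. For gains between 1 and 2, the alternation dies away. Beyond 2, the eigenvalue passes −1 and the error grows until nonlinearity limits it, giving alternating long and short intervals. This is a period-doubling bifurcation of the control loop, so choose gains comfortably below that crossing but sufficient to cancel the 5% detuning.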